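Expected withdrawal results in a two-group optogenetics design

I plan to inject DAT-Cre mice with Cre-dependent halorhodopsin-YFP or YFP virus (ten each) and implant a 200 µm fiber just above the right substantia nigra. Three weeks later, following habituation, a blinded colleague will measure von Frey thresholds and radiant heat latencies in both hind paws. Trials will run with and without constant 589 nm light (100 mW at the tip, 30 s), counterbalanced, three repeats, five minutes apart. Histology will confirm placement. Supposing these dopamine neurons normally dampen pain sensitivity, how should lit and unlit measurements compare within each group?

Your 100 mW leaves a 200 µm tip at about 3,200 mW/mm², whereas halorhodopsin needs roughly 5 to 20 at the cell. The opsin captures very little. The rest scatters, and much is absorbed by blood and becomes heat, which builds within seconds despite conduction and perfusion.

A degree or two can alter firing, and here I would roughly estimate local warming of 5 to 10 °C. That reaches dopamine neurons and the neighbouring reticulata, which influences both nociception and movement, so it can carry through to the withdrawal you score. Five minutes allows cooling, but every lit measurement is still made in hot tissue, and any injury carries into later unlit trials. The YFP group can reveal this, but cannot show what silencing does at normal temperature.

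Silencing alone would lower thresholds and shorten latencies in halorhodopsin mice, leaving YFP mice unchanged. At this power, however, expect lit and unlit measurements to differ in YFP mice too, in a direction that needs testing, with halorhodopsin mice showing silencing and heating combined. Reduce the tip power to roughly 5 to 10 mW, confirm that it inhibits firing and leaves YFP responses unchanged, and check the histology for thermal damage.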